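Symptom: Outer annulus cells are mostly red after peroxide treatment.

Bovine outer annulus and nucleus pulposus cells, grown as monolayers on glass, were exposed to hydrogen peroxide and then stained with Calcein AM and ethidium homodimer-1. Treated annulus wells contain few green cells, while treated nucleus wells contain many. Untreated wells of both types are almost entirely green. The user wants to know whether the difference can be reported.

Dismissing this as a staining artifact would discard real cell death. Calcein can miss living annulus cells when they sit inside dense tissue, which is why cut pieces may need collagenase first. These cells are in monolayers, directly exposed to dye, and the untreated annulus wells stain green. No digestion is needed. Count at least three fields per well at fixed settings, calculate 100 × green/(green + red), and compare each cell type with its untreated wells. Report the difference if it holds across independent cultures.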